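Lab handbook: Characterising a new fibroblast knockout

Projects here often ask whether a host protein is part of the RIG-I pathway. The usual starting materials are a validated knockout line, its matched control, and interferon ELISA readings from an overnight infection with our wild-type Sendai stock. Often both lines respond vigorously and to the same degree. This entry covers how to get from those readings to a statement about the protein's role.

1. Record the result narrowly. Name the virus, dose and time, and leave the protein's role undecided. Our stock will reveal the absence of a core component such as MAVS, but vigorous induction can hide a smaller contribution.

2. Broaden the stimuli, even if you can do nothing else. Run established C- or V-deficient Sendai next to the wild type under the same conditions, since strains without these antagonists can uncover a partial loss. Include Newcastle disease virus and transfected in vitro-transcribed dsRNA to separate the result from Sendai and from viral proteins. Use transfected long poly I:C or encephalomyocarditis virus for MDA5. The masking has an unresolved mechanism and rests on sparse data for one adaptor in mouse fibroblasts, so let this panel decide for your line.

3. Add IL-6 to the IFNα and IFNβ assays, using saved medium first. Intact interferon does not guarantee intact NF-κB. Verify a suspected defect by DNA binding or IκBα mRNA.

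4. Pair IRF3 dimerisation with a time course of IFNα subtypes other than α4. These report on IRF7, which can falter while IRF3 behaves normally. Collect early RNA and measure secreted protein too, because by 24 hours the mRNA difference may point the other way.

5. Express equal amounts of IRF7 in both genotypes before blotting for its phosphorylation, because unstimulated fibroblasts carry little. Divide phospho-IRF7 at every time point by total IRF7 at time zero. Later totals are distorted by degradation.

6. Re-express the missing protein and repeat a condition that showed a defect, as only such a condition can demonstrate rescue. Compare viral replication to learn whether antiviral control also suffers.

7. Conclude from the whole panel. Call the protein a contributor when several stimuli give rescuable defects, taking leftover interferon as a sign of a parallel route. Uniformly normal responses support dispensability in this cell type, though another protein may be compensating.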